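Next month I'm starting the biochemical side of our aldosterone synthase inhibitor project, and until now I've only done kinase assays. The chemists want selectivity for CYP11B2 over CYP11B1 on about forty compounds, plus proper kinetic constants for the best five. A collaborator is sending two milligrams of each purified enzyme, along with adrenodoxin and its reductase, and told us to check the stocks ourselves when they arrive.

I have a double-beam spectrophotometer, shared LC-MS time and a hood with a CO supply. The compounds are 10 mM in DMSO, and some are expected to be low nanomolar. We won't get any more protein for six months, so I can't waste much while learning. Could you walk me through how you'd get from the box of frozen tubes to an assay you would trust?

I'd build one small-volume LC-MS assay and validate it with a known inhibitor. Two milligrams is about 35 nmol, enough for thousands of reactions, so repeated thawing is your main risk.

Thaw once on ice and store single-use aliquots at −80 °C. Dithionite only partly reduces these enzymes, even with substrate, so the usual CO difference assay reads low and inflates kcat. Instead, add 400 µM 11-deoxycorticosterone to about 1 µM enzyme and confirm the peak shifts fully to about 392 nm. A393 divided by 0.096 gives µM P450 in a 1 cm cuvette.

Cross-check by dithionite-reduced CO difference, gassing in the hood, with 5 mM Cymal-5 replacing substrate. This detergent helps CYP11B1 reduce fully but needs testing with CYP11B2. Keep it out of activity assays. If absolute spectra show no remaining 392 nm band, divide A450 minus A490 by 0.091. A large 420 nm peak suggests damage.

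Start with 100 µL reactions at pH 7.4 and 37 °C containing 10 nM P450, 0.2 µM reductase, 2 µM adrenodoxin and 1 mM NADPH. Follow conversion of 11-deoxycorticosterone to corticosterone for both enzymes, quenching with acetonitrile containing deuterated internal standard. Establish linearity with time and enzyme below 15% conversion, then measure Km.

Screen ten-point dilutions in duplicate with substrate at Km and 0.5% DMSO throughout. Include vehicle, no-NADPH and osilodrostat controls, and expect IC50s to repeat within twofold across days.

Potent compounds can simply titrate the enzyme, hiding selectivity. For your best five, lower P450 towards 1 nM, check whether preincubation changes potency, vary substrate and fit Ki with the Morrison equation. Report selectivity as the Ki ratio, then confirm it using aldosterone formation for CYP11B2 and cortisol formation from 11-deoxycortisol for CYP11B1.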